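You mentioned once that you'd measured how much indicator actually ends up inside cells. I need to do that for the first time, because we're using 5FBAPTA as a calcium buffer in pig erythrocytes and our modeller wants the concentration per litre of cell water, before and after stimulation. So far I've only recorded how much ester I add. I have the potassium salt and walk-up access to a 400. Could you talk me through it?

Measure it by fluorine NMR in a lysate, using your salt for calibration. Wash the loaded cells, record the haematocrit, and take aliquots containing about 0.5 mL of cells before and after stimulation. Pellet them, keeping the supernatants to check leakage.

Freeze-thaw and make up to 1 mL with 10% D2O, buffered 10 mM EGTA at pH 8 to give one free peak, and 0.5 mM trifluoroacetate as reference. Acquire fully relaxed spectra at 37 °C, then add a known amount of salt and repeat. The increase calibrates the original signal. Any calcium complex that survives the EGTA may bind protein and be invisible at room temperature, mimicking leakage, so include any broad peak 7–7.5 ppm from the free one in your total.

Divide the amount found by cell water volume, roughly 0.7 times packed volume. Measure this for both conditions by drying parallel pellets to constant weight, because stimulation may shrink the cells. Give your modeller the amount per gram of haemoglobin too, which separates shrinkage from leakage.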